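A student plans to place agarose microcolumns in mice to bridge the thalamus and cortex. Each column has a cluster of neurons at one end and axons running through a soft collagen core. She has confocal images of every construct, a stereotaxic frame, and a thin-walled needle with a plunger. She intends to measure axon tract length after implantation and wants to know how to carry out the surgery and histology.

Close the loaded needle with a sealed, pre-slit sheath, and break it open only at the target.

**1. Why is retracting a bare needle over the plunger insufficient?**

That manoeuvre protects the column as it leaves the needle. On the way down, however, tissue can push into an opening as small as 420 µm and squash the neurons and axons together. A column seated level with the tip is still caught between brain and plunger.

**2. How should she build and use the sheath?**

She should select thin polymer tubing that barely slips over the needle, such as polyurethane of 559 µm inner and 686 µm outer diameter for a 534 µm shaft. It must protrude above the skull for gripping, with bare shaft beyond it. She closes one end in an electric bag sealer, trims the seal to 0.5 mm, and cuts through it three times parallel to the tubing, so that air escapes and the seal can tear. She adjusts these cuts and the seal until the tip survives entry into a gel phantom but yields to a gentle pull.

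She loads the column with its thalamic end nearest the tip, fits a sterile sheath, opens the dura, and descends fully. With the needle locked, she lifts the sheath with forceps to rupture it. A separate arm holds the plunger still while she withdraws needle and sheath.

**3. How can she tell whether it worked?**

Support is qualitative and comes from rats, so she should euthanise a few mice straight after surgery. Thin sections can tear out the core. She therefore needs 2 mm slabs containing the whole track, immunolabelled for about a week per antibody step, cleared, and imaged confocally. Success means distinct cell body and axon zones, with axons spanning the lumen as in her original images. She should also inspect the wider track and assess lasting survival separately.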